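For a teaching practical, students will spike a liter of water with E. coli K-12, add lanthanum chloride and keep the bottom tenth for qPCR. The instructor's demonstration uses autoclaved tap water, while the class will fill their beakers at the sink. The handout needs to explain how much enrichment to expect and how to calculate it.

Dissolve sodium bicarbonate to 20 mM before adding LaCl₃ to 0.2 mM. The reason follows from counting cells. If the bottom tenth holds a fraction E of them, enrichment is E/0.1. Without capture, E is 0.1 and enrichment is one, which can happen in sink water even when the autoclaved demonstration works. Bicarbonate raises E substantially, to a level that depends on the species, while pH changes between 7 and 9 do not. Measure E in sink water as bottom-layer copies divided by total copies in both layers.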